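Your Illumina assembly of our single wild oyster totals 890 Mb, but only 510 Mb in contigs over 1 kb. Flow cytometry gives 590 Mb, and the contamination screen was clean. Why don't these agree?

The assembly most likely contains both haplotypes for much of the genome. Wild oysters are extremely heterozygous, so alleles assemble separately, often as short contigs, inflating the total. The 1 kb cutoff then removes real sequence and fragmented repeats along with those duplicates. Even the full 890 Mb may lack some sequence. I'd trust 590 Mb, assuming it is the 1C value.

To confirm, map the reads back and look for contigs at half depth that match other contigs. GenomeScope at k=21 will give independent estimates of size and heterozygosity. Split alleles push mapped SNP density well below that heterozygosity, because reads map to their own copy.

If that fits, collapse the full assembly with Redundans or reassemble with Platanus at several k-mer steps, since adjacent values can behave very differently. Check that depth and SNP density recover and BUSCO duplication falls while completeness holds. Don't rely on length filtering, since longer contigs can be duplicates too. Finishing somewhat below 590 Mb is normal with short reads. For reference quality, you'll need HiFi.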